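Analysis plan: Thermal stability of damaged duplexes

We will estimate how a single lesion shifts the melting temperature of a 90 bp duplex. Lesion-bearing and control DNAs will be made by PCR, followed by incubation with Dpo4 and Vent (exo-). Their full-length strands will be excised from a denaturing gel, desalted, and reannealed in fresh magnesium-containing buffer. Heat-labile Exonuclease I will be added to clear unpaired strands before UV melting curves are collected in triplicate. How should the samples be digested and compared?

Add Exonuclease I directly to the reannealed DNA and analyse the melting curves in the standard way. The circumstance that calls for a cleanup first is digestion in a finished bypass reaction that still contains surplus primers, polymerases and dNTPs. There, practical experience rather than controlled work shows that primer dimers can form at 37 °C and survive the nuclease. Our samples reach digestion as full-length strands recovered from a denaturing gel. Both polymerases, the nucleotides and the primers have been left behind, so nothing can be extended.

Each sample will receive 0.5 µl of enzyme per 100 µl for 4 min at 37 °C. It will wait on ice while the block is brought to 80 °C, undergo 1 min of inactivation, and receive the normal final column purification.

We will melt all samples at matched DNA and salt concentrations and take the melting temperature from the maximum of the first derivative of absorbance at 260 nm. The reported effect will be the mean for the lesion-bearing duplex minus the mean for the control, with a 95% confidence interval.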